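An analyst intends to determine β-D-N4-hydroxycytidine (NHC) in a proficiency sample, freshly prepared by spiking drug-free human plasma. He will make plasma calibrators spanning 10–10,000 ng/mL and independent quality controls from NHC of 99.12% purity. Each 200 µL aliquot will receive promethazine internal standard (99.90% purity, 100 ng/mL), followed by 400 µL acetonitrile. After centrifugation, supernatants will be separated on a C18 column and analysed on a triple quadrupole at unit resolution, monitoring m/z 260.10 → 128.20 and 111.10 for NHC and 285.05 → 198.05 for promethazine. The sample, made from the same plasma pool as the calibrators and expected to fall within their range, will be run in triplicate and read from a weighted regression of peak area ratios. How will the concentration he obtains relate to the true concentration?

I'll follow the NHC from the spike onwards. In plasma, a little could degrade, but the sample is fresh, there are essentially no cells to take it up and phosphorylate it, and there is no prodrug to generate more. On adding acetonitrile, this small, polar, weakly protein-bound nucleoside should stay mostly in the supernatant, with some left in the wet pellet. It then elutes early from C18, where salts may suppress ionisation. Promethazine behaves quite differently and won't track those losses closely. To cause bias, though, the losses must differ between sample and calibrators, and these share one plasma pool and one procedure. I expect them to cancel.

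At the detector, could either compound register as the other? The precursors are 25 mass units apart and the monitored fragments also differ, so unit resolution separates them easily, isotope peaks included. Lipophilic promethazine should also elute well away from NHC. Its 0.10% impurity amounts to about 0.1 ng/mL at the stated concentration, roughly 1% of the lowest calibrator even if it all mimicked NHC with equal response, and it would be added equally to every tube. NHC impurities could total about 90 ng/mL at the top calibrator, but they would have to match promethazine's precursor, fragment and retention time, which is implausible for nucleoside-related material.

Finally, the number inherits the value assigned to the stock. Ignoring the 99.12% purity would make the result about 0.9% high, which is easily corrected and smaller than ordinary assay scatter.

I expect his result to agree with the true concentration within normal analytical error, with no material bias in either direction. Roughly, that means within 5–10%, and inside the usual limits of 15%, or 20% at the lowest calibrator.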